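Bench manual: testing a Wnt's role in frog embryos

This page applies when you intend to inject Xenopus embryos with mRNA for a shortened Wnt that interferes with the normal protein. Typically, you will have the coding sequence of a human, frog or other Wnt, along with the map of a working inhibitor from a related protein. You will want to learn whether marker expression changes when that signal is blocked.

Most people would align the proteins and copy the working cut, just after a conserved cysteine. That can produce a feeble inhibitor and a false negative. In frog embryos receiving mRNA, human WNT11 inhibits better when cut 12 residues before that position, whereas frog Wnt11b inhibits worse.

1. Use known endpoints where they apply. End human WNT11 at 271, keep frog Wnt11b at 282, and retain any inhibitor validated in your system. The remaining steps are for new adaptations.

2. Make both the aligned truncation and one 12 residues shorter, because alignment cannot pick the winner. Keep native endings as a precaution, since one frameshifted ending nearly abolishes the already weak activity of human 283 in these embryos.

3. Test equal doses beside the full-length protein, a delivery control and any established inhibitor, so that you can recognize excess signaling and injection damage. For dorsal mesoderm, inject each side at the 4–8 cell stage with about 7–8 nl of 70 ng/µl mRNA.

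4. Pick a readout that tells too little signal from too much. For Wnt11, classify pitx2c at stages 30–32 as left, right, bilateral or absent. Absence is the inhibitor's main defect, and bilateral staining is that of excess. Deformities and lowered β-catenin reporter activity accompany both full-length and shortened human WNT11.

5. Select by function, because band intensity is not a validated guide. Keep the aligned form if it inhibits clearly and no worse. If the shorter wins, use it and attempt rescue, titrating the full-length protein to avoid overexpression defects.

A new member might ask, "Is one of the two bound to work for my Wnt?"

No. The 12-residue offset comes from Wnt11, and your protein could need a different cut. If both are weak, run a western blot and try a higher dose, further endpoints or a knockdown before judging the gene dispensable.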